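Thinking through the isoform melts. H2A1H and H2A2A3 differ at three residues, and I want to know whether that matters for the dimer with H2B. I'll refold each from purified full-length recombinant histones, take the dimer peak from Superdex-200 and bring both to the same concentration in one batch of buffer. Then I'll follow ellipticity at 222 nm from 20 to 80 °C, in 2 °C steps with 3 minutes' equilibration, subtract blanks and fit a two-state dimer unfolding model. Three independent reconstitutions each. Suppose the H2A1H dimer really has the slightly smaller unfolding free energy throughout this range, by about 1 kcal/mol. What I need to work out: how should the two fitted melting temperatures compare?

Let's start with what the midpoint means. We have one folded dimer becoming two unfolded chains, so the melting temperature falls where the standard unfolding free energy reaches a value set by protein concentration, rather than zero. At equal concentrations, that value is the same for both samples. The dimer whose free energy curve lies lower throughout must reach it first on heating.

Does concentration really cancel? A twofold mismatch is worth RT ln 2, about 0.45 kcal/mol near 50 °C, so we would need roughly a fivefold error to erase 1 kcal/mol. A realistic 10% error contributes only about 0.06 kcal/mol. Both samples come from the dimer peak and share one buffer, which matches the salt that strongly affects histone stability. Small differences in folded ellipticity are absorbed by the fitted baselines.

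We should also ask whether heating causes aggregation, since that could pull the apparent midpoints down unequally. To reverse the order, it would have to lower the more stable isoform's midpoint by several degrees more than the other's. H2A–H2B dimers generally unfold reversibly in dilute solution at modest salt, three minutes is ample for such small proteins, and these nearly identical sequences get the same heating schedule. A differential effect that large is unlikely. Cooling and rescanning would confirm that the fitted energies can be treated as equilibrium values.

For the size, we divide the free energy gap by the slope of the curve. A rough unfolding enthalpy of 60 to 100 kcal/mol near 325 K gives about 0.2 to 0.3 kcal/mol per degree.

So we expect the H2A1H dimer to have the lower fitted melting temperature, by roughly 3 to 5 °C, with the exact gap depending on the enthalpy. Fitting across 2 °C steps should resolve that, and we should quote both values with the protein concentration and buffer.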